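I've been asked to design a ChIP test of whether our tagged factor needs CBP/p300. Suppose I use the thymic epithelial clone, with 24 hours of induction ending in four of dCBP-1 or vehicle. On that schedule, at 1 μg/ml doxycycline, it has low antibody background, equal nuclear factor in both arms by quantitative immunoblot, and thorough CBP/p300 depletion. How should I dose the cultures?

I'd be drugging the cells that generate my signal, which can distort a reading independently of the process. Sugar can similarly lower soil-derived carbon dioxide without necessarily slowing decay, possibly because microbes switch fuels.

Here, CBP/p300 loss can raise transgene expression, and the surplus could cover for poorer binding. That would call for separate inducer titrations, since spike-ins don't correct it. But it requires unequal protein, and this clone's levels match under my exact conditions.

I'll therefore give both arms 1 μg/ml, keep the schedule and run ordinary ChIP. If enhancer signal holds, I'll report CBP/p300 as largely dispensable for maintaining occupancy over four hours.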